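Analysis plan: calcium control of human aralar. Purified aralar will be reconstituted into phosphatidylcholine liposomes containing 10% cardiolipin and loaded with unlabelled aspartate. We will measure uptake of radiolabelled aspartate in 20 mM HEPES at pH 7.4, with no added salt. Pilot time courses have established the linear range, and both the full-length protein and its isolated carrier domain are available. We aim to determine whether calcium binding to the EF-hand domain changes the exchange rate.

Both arms will contain 5 mM EGTA and about 1.5 mM free Mg²⁺, with magnesium also present during reconstitution and washing. The calcium arm will receive about 6 mM CaCl₂, followed by pH readjustment. EGTA alone is an unsuitable baseline because removing the counter-charges from cardiolipin at low salt can abolish uptake, apparently by destabilising the vesicles. Restoring calcium would then imitate activation. We will assay the isolated carrier domain identically and compare initial rates per mole of incorporated protein. Similar stimulation of both constructs will count against regulation through the EF-hands.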